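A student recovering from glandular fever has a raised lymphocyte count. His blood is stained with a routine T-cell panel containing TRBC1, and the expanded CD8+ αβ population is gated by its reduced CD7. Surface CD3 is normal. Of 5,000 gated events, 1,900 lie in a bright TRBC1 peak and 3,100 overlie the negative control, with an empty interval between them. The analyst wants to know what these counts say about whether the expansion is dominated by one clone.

The empty interval between the peaks is what allows these counts to be used directly. When a dim subset occupies that space, it may represent an artefact or cells of either isoform, and the result stays indeterminate pending dual staining or another assay. This sample has no such subset, so the ordinary calculation applies.

Each αβ T cell uses either TRBC1 or TRBC2 and passes that choice to its descendants. A response involving many clones therefore contains both kinds, whereas one dominant clone pushes the population towards a single kind. With normal surface CD3 and clean separation, the negative cells are a reasonable stand-in for TRBC2 users.

The TRBC1 fraction is 1,900 divided by 5,000, or 38%. The inferred TRBC2 fraction is 62%, giving a ratio of about 1.6. Restriction requires more than 85% of one kind, and neither fraction approaches that.

Report a polytypic pattern with no evidence of a dominant clone in this gate. It fits a reactive expansion, and the staining gives no reason to run another tube.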